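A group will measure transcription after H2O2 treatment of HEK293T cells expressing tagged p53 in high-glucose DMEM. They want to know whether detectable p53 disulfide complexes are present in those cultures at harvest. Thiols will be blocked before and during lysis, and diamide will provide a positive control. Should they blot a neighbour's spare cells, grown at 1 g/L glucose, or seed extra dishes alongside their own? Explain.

**Model answer.** Oxidation during lysis is the obvious concern, but thiol blocking covers it. More interesting is the choice between differently fed cells, because prior nutrition can alter the response to an identical stress. High-glucose culture nearly eliminates peroxide-induced p53 complexes in this line, probably by supporting their reduction. That misleads anyone asking whether p53 can form them, who should grow and treat in low glucose.

This group, however, asks what is present in its own cultures. If glucose suppresses the complexes there, their scarcity is the true answer. The neighbour's cells would describe a different experiment.

They should seed extra dishes in their usual high-glucose DMEM, match the dose and harvest time, and blot immunoprecipitates with and without reductant, reporting the result for that medium.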